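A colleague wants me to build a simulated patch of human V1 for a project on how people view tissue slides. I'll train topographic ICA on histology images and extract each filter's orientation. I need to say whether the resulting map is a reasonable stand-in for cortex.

The obvious move is to inspect the grid for domains. But with natural photographs, those domains disappear in visual space, and histology may behave likewise. I'll fit Gabors and plot orientation at each receptive-field center, unsmoothed. I'll compare neighbor agreement with orientation shuffles, also testing synthetic domains with matched density and V1-like size and scatter. Scrambling alone won't condemn the model, as V1's own outcome is unsettled. I'll consider the grid as a stand-in only if the synthetic map clearly beats chance and mine clusters similarly.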